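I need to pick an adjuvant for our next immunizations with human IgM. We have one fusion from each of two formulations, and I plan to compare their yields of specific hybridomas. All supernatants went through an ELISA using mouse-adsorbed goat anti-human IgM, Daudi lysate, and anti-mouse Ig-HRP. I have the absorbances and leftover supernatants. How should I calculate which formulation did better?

Establish which hits are specific first, or you may choose whichever formulation yielded more IgM secretors. Your coat may retain antibodies that catch mouse IgM despite adsorption, and your conjugate would score all such wells positive. This is sparsely documented and depends on the serum, so test irrelevant mouse IgM on coated and uncoated wells without lysate.

1. Most importantly, rerun the leftovers with protein G-HRP, which does not detect IgM, beside your existing assay. Its plates need an F(ab')2 coat because it binds whole goat IgG. Irrelevant IgM should be blank and a known IgG binder positive.
2. Isotype the hits and omit lysate in a repeat. Retain lysate-dependent IgGs, including weak ones that protein G misses.
3. Verify those on purified antigen and on cells with and without IgM. Evaluate mouse IgMs separately on directly coated antigen.
4. For each fusion, divide confirmed IgG wells by growing wells screened.

Compare those fractions, but treat the choice as provisional, since one fusion per formulation cannot separate adjuvant effects from variation between mice.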